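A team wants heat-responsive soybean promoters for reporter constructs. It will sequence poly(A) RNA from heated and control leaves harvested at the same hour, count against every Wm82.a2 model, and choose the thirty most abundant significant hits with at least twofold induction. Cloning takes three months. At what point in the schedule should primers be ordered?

Model answer: Daily rhythms might confound the comparison, but the shared harvest hour takes care of them. The weaker link is committing months of work to database entries whose identity is assumed. Where many entries echo one abundant background molecule, a change in its level promotes them all at once, and ranking by abundance can favour them.

Dozens of Wm82.a2 genes are really ribosomal DNA segments. Should the heated samples contain more rRNA, perhaps through carryover, these can survive filtering and form as much as a quarter to a third of the induced list. The team could spend months cloning regions that drive no heat-responsive mRNA.

Primers should be ordered only after an rDNA screen. While sequencing is under way, run barrnap on the assembly and flag models overlapping its rRNA predictions. When reads arrive, compare rRNA fractions between treatments, tally the flagged models separately, and normalize and test without them. Choose the thirty candidates from that list.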